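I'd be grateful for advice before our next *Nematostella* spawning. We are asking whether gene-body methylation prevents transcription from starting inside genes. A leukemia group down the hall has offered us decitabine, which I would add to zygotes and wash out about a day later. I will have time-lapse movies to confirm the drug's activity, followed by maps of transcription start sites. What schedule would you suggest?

What catches my eye is a cytidine analog going onto anemone zygotes. Decitabine, zebularine and 5-azacytidine are all highly toxic at this stage in your species, and they strip out little methylation. Your movies could look dramatic while the gene bodies stay methylated.

Build the schedule around 5 µM GSK-3484862, from fertilization to 25 hours. Expect about sixfold less methylation, with ordinary morphology and survival.

Use the first spawnings to compare a few doses with matched solvent, including zebularine and your donated drug as comparators. The movies will serve for scoring division, gastrulation and survival, and you should follow some animals through organ formation. Judge efficacy from replicate shallow enzymatic methyl-seq libraries, spiked with methylated and unmethylated DNA, and calculate absolute and proportional loss.

Measure methylation again in the batches you map. Check that new internal starts lie in normally methylated genes, and seek genetic confirmation. Provided the pilot shows loss in healthy embryos, do the mapping with GSK-3484862, with replication matched to that loss.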